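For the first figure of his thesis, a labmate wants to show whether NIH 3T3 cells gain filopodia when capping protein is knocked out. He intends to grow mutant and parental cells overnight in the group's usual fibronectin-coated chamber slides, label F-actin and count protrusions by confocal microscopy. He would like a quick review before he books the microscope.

Coating every chamber with fibronectin is standard practice, but it hides the very phenotype he is after. On that matrix these mutants pack themselves with stress fibers and enlarged focal adhesions. On bare glass they put out many filopodia. His figure would therefore suggest, wrongly, that the knockout induces none.

He should leave half the glass chambers uncoated, keep serum and plating time equal, and compare mutant with parental cells on each surface. The mutants grip glass poorly, so washes and fixation must be gentle. With that change, he should go ahead.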